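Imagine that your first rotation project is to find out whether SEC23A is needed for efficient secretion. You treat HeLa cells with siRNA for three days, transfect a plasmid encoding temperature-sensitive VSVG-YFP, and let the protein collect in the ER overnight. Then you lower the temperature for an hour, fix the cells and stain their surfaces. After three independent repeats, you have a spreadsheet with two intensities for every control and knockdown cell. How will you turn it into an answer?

The detail to catch is that these cells still have SEC23B. It can probably manage a modest load alone, and your transfection gave most cells a modest load. Expect perhaps a tenth less transport in those cells, but nearer a third less in the bright ones. Average everything, or throw out the bright cells, and you may decide that nothing happened.

So keep them, provided they are healthy and your detector was not saturated. Subtract background and divide surface stain by total YFP. In each repeat, draw lines at the control's 40th and 80th percentiles of YFP, and use those same lines for the knockdown. Within each class, divide the knockdown's median transport by the control's. Call that R.

Report all three classes, having named the brightest as your main comparison beforehand. Across repeats, test log R against zero, then do the same for log R(high) − log R(low).

Those expected sizes rest on thin evidence, and the cutoffs are only a starting point. Move them, and see whether your conclusion holds.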